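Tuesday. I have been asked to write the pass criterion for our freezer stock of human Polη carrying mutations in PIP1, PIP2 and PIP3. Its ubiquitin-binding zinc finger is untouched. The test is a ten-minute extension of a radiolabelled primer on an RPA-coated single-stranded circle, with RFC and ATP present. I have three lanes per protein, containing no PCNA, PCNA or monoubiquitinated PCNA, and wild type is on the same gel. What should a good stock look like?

These bands arise after RFC puts a clamp at the primer end, which apparently obstructs a polymerase lacking PIP boxes. The zinc finger needs at least one box to stimulate. If I demanded unchanged extension or partial rescue, I would fail good protein.

I will divide the fraction extended past a fixed length in each clamp lane by the no-PCNA fraction. Passing means both ratios below one, basal activity matching a reference, and stimulated wild type. The evidence is only qualitative, so I will set cutoffs from replicate verified preparations.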